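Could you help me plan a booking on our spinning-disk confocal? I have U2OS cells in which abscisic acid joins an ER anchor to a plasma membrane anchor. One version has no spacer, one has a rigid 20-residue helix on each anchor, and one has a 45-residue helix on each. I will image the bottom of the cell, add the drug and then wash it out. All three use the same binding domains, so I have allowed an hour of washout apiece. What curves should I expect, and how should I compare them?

Book several hours, and expect three different curves. The longest tether should form contacts fastest, lose them most slowly and level off furthest above baseline, even after peak normalization. Its contacts should grow into larger islands, with little change in number. Shared binding domains do not ensure shared recovery, and arguing that short tethers hold longer by concentrating the partners gives the reverse of the real order. Even without a spacer, an hour of washout may get you only about halfway back.

1. Estimate each gap as the dimerizer's span plus 0.15 nm per helical residue, counting both anchors. Your spacers add about 6 and 13.5 nm.
2. Match expression, drug concentration and perfusion. Higher expression enlarges contacts and imitates a longer spacer, whereas a stronger stimulus mainly adds contacts.
3. Record a baseline, formation and a long washout at a fixed focal plane. Continue until the final level is stable.
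4. Segment the plasma membrane anchor's channel, since ER structures can resemble puncta. Apply a top-hat filter and an Otsu threshold, and exclude intracellular puncta present before the drug. Extract contact area fraction A, mean size and density.
5. Fit formation to A(t) = A₀ + ΔA(1 − exp(−k_on·t)), where A₀ is the baseline. Restart the clock at washout and fit A(t) = P + (A_peak − P)exp(−k_off·t). Leave the plateau P free, because forcing it to baseline distorts the rate.
6. Report both half-times as ln2/k, along with the residual fraction, (P − A₀)/(A_peak − A₀).
7. Confirm a return to baseline before any second dose.

The expected order rests on only a few rigid lengths in cultured mammalian cells, so measure the size of the effect in a pilot, starting with your longest construct. Describe any remaining contacts as persisting through the recording, since they may still dissolve later.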